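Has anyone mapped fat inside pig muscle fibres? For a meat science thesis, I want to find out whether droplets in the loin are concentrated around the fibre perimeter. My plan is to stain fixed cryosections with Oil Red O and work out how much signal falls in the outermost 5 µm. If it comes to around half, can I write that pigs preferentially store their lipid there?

Not from that stain alone. In human thigh muscle, Oil Red O puts nearly half its signal in that band, while BODIPY 493/503 puts just over a quarter there. Why remains unclear, but BODIPY picks up more droplets and measures content more repeatably. Pig loin could differ, so check by staining neighbouring sections with each dye. Outline fibres with laminin, image within a day, and compare 100 × stained area / region area between band and centre at uniform thresholds. Base your storage claim on the BODIPY comparison.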